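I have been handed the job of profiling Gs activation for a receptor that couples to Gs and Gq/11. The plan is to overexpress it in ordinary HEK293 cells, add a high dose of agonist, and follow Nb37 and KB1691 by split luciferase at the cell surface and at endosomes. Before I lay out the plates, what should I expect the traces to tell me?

I should expect that some traces may contain more than Gs. Both sensors can pick up a Gq/11-dependent signal in this kind of assay, and it can persist with no Gs in the cell. Binding to Gαq/11 is one possible explanation, and calcium or lipid changes are another.

I can't predict its size for my receptor. At endosomes, it accounts for most or all of the Nb37 response with the adenosine A2B receptor, yet little or none with VIPR1. One check therefore won't cover everything, and my two sensors in two compartments need four paired comparisons.

In each pair, one arm gets 1 µM YM-254890 to block Gq/11, starting 30 minutes beforehand at 37 °C and staying through the read. The other gets 0.1% DMSO. I'll confirm the block on a known Gq/11 response and compare whole time courses, remembering that any true effect of Gq/11 on Gs disappears too.

Where a pair matches, I'll drop the inhibitor. Where it splits, I'll show both traces and take the inhibited one as my Gs estimate.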